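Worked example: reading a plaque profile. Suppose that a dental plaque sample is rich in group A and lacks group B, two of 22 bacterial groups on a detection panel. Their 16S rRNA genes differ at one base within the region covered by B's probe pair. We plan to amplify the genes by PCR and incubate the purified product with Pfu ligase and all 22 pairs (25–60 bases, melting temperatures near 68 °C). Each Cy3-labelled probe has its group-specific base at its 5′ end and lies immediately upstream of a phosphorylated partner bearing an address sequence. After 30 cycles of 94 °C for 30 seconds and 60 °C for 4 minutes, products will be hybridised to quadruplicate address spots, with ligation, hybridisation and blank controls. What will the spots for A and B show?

Both sets of spots will light up, and B's signal will be a false positive.

Whether B's probes can ligate on A's sequence depends on where the single mismatch falls. Ligase joins the 3′ end of the upstream probe to the phosphorylated 5′ end of its partner, and it discriminates against mismatches at or very near that junction. Here the group-specific base is at the labelled probe's 5′ end, roughly 25–60 bases away. On A's amplicon, B's pair therefore forms a perfectly matched junction. One terminal mismatch barely lowers a melting temperature near 68 °C, so the probe stays bound at 60 °C.

Over 30 cycles, the abundant A template will join Cy3 to B's address sequence, probably giving a signal comparable to A's own. All four B spots will agree, and the controls will look normal because ligation and hybridisation both work.

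We should redesign the probes with the discriminating base at the labelled probe's 3′ end, then confirm that A-only template leaves B's spots at background.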